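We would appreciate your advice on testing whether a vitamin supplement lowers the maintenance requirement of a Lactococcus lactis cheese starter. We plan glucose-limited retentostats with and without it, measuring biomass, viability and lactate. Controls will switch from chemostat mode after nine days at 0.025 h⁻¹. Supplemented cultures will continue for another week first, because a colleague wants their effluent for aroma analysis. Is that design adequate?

Give your colleague a separate chemostat. Your controls would receive 5.4 volume changes and your supplemented cultures 9.6, calculated as dilution rate times hours. Passing five means the original medium is essentially gone, but the cells may still differ in how they adapt to near-zero growth. Longer slow cultivation can increase later maintenance and reduce viability in the yeast Komagataella phaffii. If your starter behaves likewise, the extra week could conceal a vitamin benefit. Neither that response nor its size can be assumed for bacteria.

Write an earliest and a latest switch time into the protocol, identical for both groups. Nine to ten days is a reasonable provisional window if your measurements confirm steady state. Book the filters first and set inoculation dates from those bookings.

Estimate maintenance for each vessel from biomass accumulation, using viability to account for retained dead cells, and keep any delayed vessel out of the group average. To learn whether effluent collection is acceptable in future, compare replicated nine-day and sixteen-day chemostat phases in the same medium.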